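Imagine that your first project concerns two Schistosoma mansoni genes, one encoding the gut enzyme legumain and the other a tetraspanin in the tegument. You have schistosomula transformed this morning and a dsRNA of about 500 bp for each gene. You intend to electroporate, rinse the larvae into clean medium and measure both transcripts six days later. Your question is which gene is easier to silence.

Your design would skew the answer. After pulsing and rinsing, expect the tegument message to halve while the gut message barely moves. Yet both should fall by three quarters or more if you simply leave the larvae in dsRNA. Why? Probably because they begin drinking it almost immediately. So forget the cuvette, and give them 30 µg/ml throughout six days in Basch Medium 169 with 5% serum. Laboratories disagree on this, so try both treatments yourselves, each with an irrelevant-dsRNA control, before you rank the genes.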